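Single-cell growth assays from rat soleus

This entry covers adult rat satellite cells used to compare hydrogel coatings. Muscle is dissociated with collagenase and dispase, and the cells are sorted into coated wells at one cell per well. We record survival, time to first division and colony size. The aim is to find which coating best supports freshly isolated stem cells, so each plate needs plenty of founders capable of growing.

1. Include 10 µM SB202190 and 2.5 µM SP600125 from mincing through sorting, with one-tenth doses for harvest and washes. Digestion activates p38 and JNK, harming founders before plating, and chilling afterwards is too late.
2. Digest for 20 minutes at 37 °C, then transfer released cells into ice-cold buffer containing both drugs, sparing them further warmth.
3. Give the remaining fragments fresh enzymes for just 20 minutes, to limit stress.
4. Compare viability and early division against DMSO alone, because these conditions come from mice and need confirming in rats.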